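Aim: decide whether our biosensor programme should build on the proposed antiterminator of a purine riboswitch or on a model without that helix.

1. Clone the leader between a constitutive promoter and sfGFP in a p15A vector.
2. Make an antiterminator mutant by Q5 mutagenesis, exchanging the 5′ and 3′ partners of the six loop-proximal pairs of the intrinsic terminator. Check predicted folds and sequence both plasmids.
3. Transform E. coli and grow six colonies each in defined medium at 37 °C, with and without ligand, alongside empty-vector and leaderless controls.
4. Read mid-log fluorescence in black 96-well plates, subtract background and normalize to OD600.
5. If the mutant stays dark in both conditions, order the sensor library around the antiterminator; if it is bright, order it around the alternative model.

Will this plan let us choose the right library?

Every fluorescent molecule here comes from a transcript that escaped the terminator, so let's start with the RNA leaving the polymerase. In the proposed model, the terminator's 5′ arm can pair with an upstream sequence to form the antiterminator. Exchanging six pairs should spoil that pairing while preserving the terminator, leaving the cells dark regardless of ligand.

That logic requires the exchanged hairpin to terminate as well as the original. We have preserved complementarity, but changed the stacking at the boundaries, the loop-closing pair and possibly which arm is rich in purines. These loop-proximal pairs are where the hairpin starts folding, and it must finish during the brief time polymerase spends at the U-tract. If it forms slowly, or the new arm finds another upstream partner, polymerase escapes into sfGFP. We could then get bright cells even though the antiterminator is real, and order the wrong library. Sequencing cannot detect this, and predicted equilibrium folds say little about that race.

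Darkness has another route too. In a model without the antiterminator, the terminator may compete directly with the aptamer. The exchange could tip that competition toward termination, or damage the aptamer if their sequences overlap. Both models could therefore produce a dark mutant.

Further downstream, I see less to worry about. Defined medium limits stray purines, and the wild-type response tells us whether ligand gets in. The empty vector covers autofluorescence, while the leaderless construct reveals general effects on expression. None of these tests the altered hairpin, however.

I am fairly sure this mutant alone risks misdirecting the order, so I would make two additions first. We should compare the original and exchanged terminators in the same reporter without the upstream pairing sequences, interpreting brightness only if both terminate similarly well. We should also restore the proposed antiterminator with compensatory upstream changes, and treat darkness as support for that helix only if expression returns.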